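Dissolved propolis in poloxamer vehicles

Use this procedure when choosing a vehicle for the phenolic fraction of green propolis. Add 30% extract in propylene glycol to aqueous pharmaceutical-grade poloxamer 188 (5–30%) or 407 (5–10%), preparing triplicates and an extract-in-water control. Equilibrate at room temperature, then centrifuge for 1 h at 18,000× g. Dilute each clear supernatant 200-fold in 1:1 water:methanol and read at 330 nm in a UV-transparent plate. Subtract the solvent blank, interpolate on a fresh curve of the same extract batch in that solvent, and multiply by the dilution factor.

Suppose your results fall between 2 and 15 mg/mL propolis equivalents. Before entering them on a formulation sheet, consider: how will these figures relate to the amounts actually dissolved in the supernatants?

After 200-fold dilution, results of 2–15 mg/mL correspond to 10–75 µg/mL in the plate, a reasonable range for the cinnamic acid derivatives that dominate green propolis absorbance near 330 nm.

Poloxamer is present in the samples but absent from the blank, so any absorbance from it would count as propolis. Its polyether chains have no chromophore at this wavelength, however, and at most 0.15% remains after dilution. A 10% error at the lowest result would require it to absorb like 1 µg/mL of extract, roughly 0.01 absorbance units, which is unlikely for pharmaceutical-grade material this dilute. Dilution into 50% methanol also disperses the micelles, leaving the phenolics in essentially the same environment as the standards.

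Suspended resin could also inflate the result by dissolving in the methanol. An hour at 18,000× g and a clear supernatant make carryover on the mg/mL scale unlikely, since that much suspended resin would normally be visibly turbid. Material held in micelles remains, as intended for a solubilising vehicle.

The dissolved material may also differ in composition from the whole extract, because waxes and weakly absorbing constituents need not dissolve in proportion to the phenolics. This would matter for a claim about total dissolved mass, but the stated target is the phenolic fraction and the unit is propolis equivalents.

The figures should therefore closely reflect the dissolved phenolics, including those in micelles, and can be used to rank the vehicles without a poloxamer correction. They can be entered as 2–15 mg/mL propolis equivalents at 330 nm, meaning that each millilitre has the phenolic absorbance of 2–15 mg of that extract batch. The extract-in-water control shows how much dissolves with the accompanying propylene glycol alone.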